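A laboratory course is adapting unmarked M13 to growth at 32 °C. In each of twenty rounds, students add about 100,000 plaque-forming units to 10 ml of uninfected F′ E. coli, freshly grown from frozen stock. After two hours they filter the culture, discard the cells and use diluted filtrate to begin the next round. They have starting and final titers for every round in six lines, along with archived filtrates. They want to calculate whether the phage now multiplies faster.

Divide each round's final titer by its starting titer, because this ratio removes differences in how much phage was added. The calculation follows from how the particles accumulate.

1. Let P0 be the concentration just after inoculation. It equals the inoculum titer times the inoculum volume, divided by the total culture volume. Here it is about 10,000 plaque-forming units per ml.

2. Let Pt be the concentration at harvest. It equals the plaque count divided by the product of the volume plated and the dilution, expressed as a fraction.

3. If the phage population averages w doublings per hour for t hours, then Pt = P0 × 2^(wt). Rearranging gives w = log2(Pt/P0)/t, with t = 2 here.

4. Consider whether the transfer scheme undermines that reading. When infected cells are passaged, an unselected chronic phage depends heavily on inheritance. Established infections produce fewer particles and can yield phage-free daughters, so the phage may disappear while the culture thrives. Such designs can be supported by adding about 1% uninfected ancestor at each transfer. These students, however, discard the cells and provide entirely new hosts every round. No infection is older than two hours, and the phage passes between rounds as free particles that are counted directly. There is no need for a supplement or a correction.

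5. Calculate w for every round and plot it separately for each line. Treat it as an average over the two hours, since production need not be exponential throughout.

6. Assay the founding phage and the six final filtrates side by side, with matched inocula, host density and timing. Subtract the founder's w from each evolved value.

7. Report the mean difference with a confidence interval, using the six lines as replicates and allowing for error in the founder's measurement.

An interval wholly above zero supports the ordinary conclusion that the phage multiplies faster under these conditions.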